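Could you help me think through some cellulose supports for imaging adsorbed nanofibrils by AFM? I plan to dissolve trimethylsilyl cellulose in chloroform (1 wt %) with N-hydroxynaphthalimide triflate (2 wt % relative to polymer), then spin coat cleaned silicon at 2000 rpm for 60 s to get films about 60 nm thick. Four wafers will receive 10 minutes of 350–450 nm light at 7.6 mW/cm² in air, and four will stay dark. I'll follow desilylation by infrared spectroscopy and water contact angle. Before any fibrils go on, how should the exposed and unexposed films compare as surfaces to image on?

The usual route to smooth cellulose films exposes pure trimethylsilyl cellulose to HCl vapour. It relies on acid reaching the whole film, volatile silyl products escaping, and the polymer staying solid as it contracts. Your films meet the last two conditions, but the acid comes from an additive that stays behind, so I would ask whether that could crystallise or leave lumps and pits.

To hide fibrils a few nanometres high, such defects would need to be both common and comparably tall. At 2 wt %, all your photoacid generator amounts to roughly a 1 nm layer, so much of it would have to segregate. It dissolves in chloroform, and rapid drying should trap it dispersed in the glassy polymer. Your dose of about 4.6 J/cm² is at wavelengths that cellulose barely absorbs, making photoetching unlikely. With ambient moisture, the acid cleaves silyl ethers much faster than the backbone, and the products should diffuse out of 60 nm without forming bubbles.

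Shrinkage is the other consideration, since full conversion removes over half the mass of a highly substituted polymer. However, a thin film attached to silicon contracts mainly in thickness, just as it does with HCl vapour, so I wouldn't expect cracking or much new texture.

Both sets should therefore be continuous and similarly smooth, with RMS roughness of roughly a nanometre over micrometre scans, suitable for imaging typical nanofibrils. The dark films should stay near 60 nm and hydrophobic, with contact angles of roughly 90–100°. The exposed films should be roughly half as thick and much more wettable, losing Si–CH₃ absorption near 1250 cm⁻¹ and gaining an O–H band. Those are your cellulose supports, and aqueous fibril suspensions should spread better on them.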